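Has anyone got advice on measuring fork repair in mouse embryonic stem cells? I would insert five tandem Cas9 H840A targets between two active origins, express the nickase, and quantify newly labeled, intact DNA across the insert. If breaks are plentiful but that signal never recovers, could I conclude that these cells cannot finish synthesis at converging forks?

That alone would not show it. In Xenopus egg extract, five such targets collapse converging forks efficiently without detectable completion, whereas one gives inefficient collapse and detectable, variable synthesis. Whether cells behave likewise is unsettled, but if they do, you would blame them for your insert's effect.

Build a one-target line too, with nuclease-dead controls for both. Across several experiments, measure breakage and score each line against the signal expected if no break were repaired. Keep the array if it clearly beats that baseline and repairs equally well per collapse. If it repairs less, use one target.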